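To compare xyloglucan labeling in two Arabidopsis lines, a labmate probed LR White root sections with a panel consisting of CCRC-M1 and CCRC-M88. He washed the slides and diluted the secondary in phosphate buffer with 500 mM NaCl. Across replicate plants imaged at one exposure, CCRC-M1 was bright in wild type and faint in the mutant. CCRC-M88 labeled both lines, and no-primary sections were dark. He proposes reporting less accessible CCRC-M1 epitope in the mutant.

His reading is sound. Faint labeling in this buffer deserves a second look when the primary belongs to the rat LM or JIM series, which can bind inconsistently at 500 mM NaCl. Those antibodies call for 100 mM in the washes and secondary diluent. Both of his primaries are mouse CCRC antibodies in their customary buffer, so he has no reason to lower the salt or repeat the run.

The controls also cover the ordinary concerns. Bright wild-type walls show that CCRC-M1 itself and its secondary work under these conditions. CCRC-M88 shows that the mutant sections can be labeled, and the dark no-primary sections argue against background as the source of signal.

He can proceed to measure matching cell types in unsaturated images, subtract background, and compare the lines with each plant as a replicate. The methods should state the buffer composition. He should also keep his careful phrase about accessible epitope, since masking or altered substitution can reduce labeling without reducing the amount of xyloglucan.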